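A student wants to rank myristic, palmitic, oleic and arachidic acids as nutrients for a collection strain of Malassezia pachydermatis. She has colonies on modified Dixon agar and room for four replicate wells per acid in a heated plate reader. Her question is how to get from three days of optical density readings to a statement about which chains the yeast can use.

A hasty ranking would treat every flat curve as an unusable chain and every rise as feeding. Yet a reading has several sources:

OD600 ≈ supplement background + inoculum + growth on leftover lipid + growth on carrier + growth on test acid.

The method follows from isolating the last term.

1. **That term must be able to appear.** In Brij-58, which serves Saccharomyces mutants well, starved Malassezia does not grow even on 1 mM palmitic or oleic acid. Lowering the detergent does not help, and whether it inhibits cells or fails to deliver lipid is unknown. No subtraction can repair this. Use Tergitol NP-40, in which both acids support efficient growth. Dissolve each acid at 10 mM in warm 10% Tergitol, filter, and rewarm saturated stocks before use.
2. **Growth on the carrier must be zero.** Tweens supply mixed fatty acids and fail this condition. Tergitol meets it, as inoculated wells without acid should confirm.
3. **Leftover lipid must be exhausted.** It may explain weak growth in older Brij recipes. Suspend colonies in water and starve about 5 million cells per ml in minimal medium for three days, shaking at 33°C. With viability halving about weekly, survival is 2^(−3/7), or roughly three quarters. Check for regrowth in Dixon medium.
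4. **Background and inoculum must be removed.** Combine 15 µl each of stock and cells with 120 µl of minimal medium. Shake at 33°C and read hourly for 72 hours. Subtract the matching cell-free blank, then the corrected starting value. Inspect wells microscopically, since long saturated chains aggregate.

Rank what remains. Palmitic and oleic acids should lead, with arachidic modest and myristic poor, although a poor free acid may be usable in another form. Support for this species comes from a single strain, so begin by comparing carriers with and without palmitic acid.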